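How can a correct measurement conceal a large change? Let me give you two examples.

Soon after losing their tear glands, rats can blink less while a filament presses the eye, but more when it lifts, for unknown reasons. Count every blink together, and the weakened response to pressure disappears inside apparent hypersensitivity.

Kidney cells lacking the protein Rac1 overactivate a contraction regulator, RhoA, just before division. An extract of the whole culture can look normal, since most cells are at other stages. In both cases, adding unlike things erases what one of them did. Now to your plan.

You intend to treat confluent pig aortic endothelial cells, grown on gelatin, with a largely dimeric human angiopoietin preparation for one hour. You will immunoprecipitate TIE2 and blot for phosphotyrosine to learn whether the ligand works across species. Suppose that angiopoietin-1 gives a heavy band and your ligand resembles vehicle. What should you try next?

Lysis also adds unlike things, and a quiet majority can conceal an active minority. In human cells overexpressing TIE2, weak ligands can activate just the junctional receptor, which blots probably dilute. That resembles the kidney culture more than the opposing blinks. For pig cells it is only a suspicion, but you risk reporting species restriction falsely, and higher doses may not help.

Look at the junctions before deciding. Confirm by knockdown that your antibodies specifically detect pig TIE2, then co-stain treated monolayers for total and phosphorylated receptor. Outline several hundred contacts per condition without viewing the phospho signal, and calculate their background-subtracted phospho-to-total ratios. Keep both controls and run three independent experiments. If the ligand acts locally, its ratio should consistently exceed vehicle.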